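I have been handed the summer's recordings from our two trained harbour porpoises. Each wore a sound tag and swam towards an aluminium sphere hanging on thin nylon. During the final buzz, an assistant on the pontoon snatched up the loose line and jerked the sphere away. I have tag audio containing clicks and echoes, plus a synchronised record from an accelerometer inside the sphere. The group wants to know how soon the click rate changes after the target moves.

A quick latency counted from the accelerometer's first jolt could be about twice the real one. The pull first tightens the line and turns the sphere until its tie point faces the assistant. The sensor registers all that, but a turning sphere returns almost the same echo. This stage can last around 100 ms, as long as the response itself takes. Integrating acceleration won't rescue me, because tilt mixes in gravity. I need to take time zero from the porpoise's own echoes.

First I'll bandpass the audio at 100–250 kHz, take the Hilbert envelope and cut a segment after every click. Each becomes an echogram column in decibels, placed at its click time and as wide as its inter-click interval (ICI), with range = sound speed × echo delay / 2.

Where the sphere outruns the porpoise, which approaches at roughly 1 m/s, its trace makes a sharp V. I'll keep those trials, drop gradual or obscured turns, and set zero at the apex, where range stops falling and starts rising. Picking by hand to about 10 ms will do.

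The accelerometer gives me pull strength, as root-mean-square acceleration over the 500 ms after the first transient, with gravity removed. Harder pulls tend to bring large responses sooner, so my answer will describe fast escapes.

Next I'll calculate the proportion of ICI changes that are positive in 50 ms bins within 500 ms of zero. Chance comes from 1,000 random trial pairings, applying one trial's delay from buzz start to zero to the other's buzz. The first bin after zero that exceeds chance is my latency.

I am only inferring that the porpoises miss the early motion, so I'll measure our accelerometer's actual lead and check that echo strength and slope hold steady through it. The apex also follows the first translation and can understate latency. If turns look rounded, or responses appear at or before zero, I'll report latency from the first slope change too.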